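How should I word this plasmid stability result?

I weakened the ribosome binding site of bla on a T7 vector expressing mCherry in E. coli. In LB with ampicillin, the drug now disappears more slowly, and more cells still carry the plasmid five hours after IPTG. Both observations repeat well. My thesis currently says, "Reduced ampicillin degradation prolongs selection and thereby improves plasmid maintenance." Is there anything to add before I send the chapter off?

Your "thereby" needs a control without ampicillin. The edit also reduced the cost of making β-lactamase, which could help carriers compete against plasmid-free cells. In induced T7 cultures, essentially the whole gain can persist with no drug present. Repeating your current conditions cannot reveal that.

Run each vector with and without ampicillin, with and without IPTG. Plate at induction, at intervals of a few hours, and next morning, when both may already be overrun. Divide counts on ampicillin agar by counts on plain agar. Validate the plates first: weak-marker carriers may need 20 µg/mL because 100 can kill them.

Now compare the gain, edited minus parent, between media. If it holds without drug, write, "Retention improved independently of selection, probably through reduced marker burden." Keep "probably," because this does not measure burden directly. If the gain falls or disappears, selection has a role.

Cross-check against the measured time ampicillin stays above your host's minimum inhibitory concentration, which half-life predicts poorly. Meanwhile, present slower degradation as a separate finding.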